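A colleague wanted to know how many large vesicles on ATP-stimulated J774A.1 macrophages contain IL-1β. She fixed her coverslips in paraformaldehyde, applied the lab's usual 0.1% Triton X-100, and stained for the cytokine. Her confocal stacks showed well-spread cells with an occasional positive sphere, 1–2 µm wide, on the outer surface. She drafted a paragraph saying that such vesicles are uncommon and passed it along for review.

That conclusion is premature, because routine Triton can strip fixed vesicles while the cells stay put. Even 0.01% SDS with 0.004% Triton can detach them. She should stain fresh coverslips, permeabilizing with 0.0015% SDS plus 0.0006% Triton X-100 in PBS for 8 minutes at room temperature. One gentle wash follows, and all later solutions must be detergent-free. Roughly half the vesicles may still be lost, so her counts will be lower bounds. That fraction is approximate, and she can check it by comparing transmitted-light counts after fixation and after staining.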